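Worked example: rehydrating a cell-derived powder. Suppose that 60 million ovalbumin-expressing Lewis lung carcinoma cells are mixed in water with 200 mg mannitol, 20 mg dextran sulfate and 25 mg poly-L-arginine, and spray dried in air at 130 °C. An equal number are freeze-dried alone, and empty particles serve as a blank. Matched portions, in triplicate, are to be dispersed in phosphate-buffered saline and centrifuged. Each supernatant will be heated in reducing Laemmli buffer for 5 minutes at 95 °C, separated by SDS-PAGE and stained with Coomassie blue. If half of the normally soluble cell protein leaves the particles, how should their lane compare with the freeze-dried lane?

The freeze-dried cells provide a reasonable reference, because drying without protectant ruptures their membranes and lets most soluble protein escape into saline. Sixty million cells contain very roughly 10 mg of protein, so either supernatant can be loaded well within Coomassie's range. Portions must represent equal cell numbers, since the spray-dried powder is mostly additive.

Released protein could aggregate and disappear into the pellet, making leakage look smaller. To hide it, though, most of that protein would have to precipitate. Evaporation keeps the droplets well below the 130 °C air temperature, and the dry powder is exposed only briefly. The two polymers are also near charge balance, so they should mostly be bound to each other, while physiological salt weakens their binding to ordinary proteins. I would expect selective losses of some bands rather than wholesale removal.

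Free polymer could also disturb the gel, since poly-L-arginine can precipitate with SDS and dextran sulfate can cause streaking. However, most of both should pellet as the complex, and Laemmli buffer supplies a large excess of SDS over the remainder. Your empty particles will show any staining due to the polymers, and mannitol should not interfere.

You should therefore see a broadly similar ladder of bands at roughly half the intensity of the freeze-dried lane, with little in the blank. Compare whole-lane density against a half-loaded freeze-dried sample, because individual proteins will differ in retention and ovalbumin is unlikely to stand out as a distinct band.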